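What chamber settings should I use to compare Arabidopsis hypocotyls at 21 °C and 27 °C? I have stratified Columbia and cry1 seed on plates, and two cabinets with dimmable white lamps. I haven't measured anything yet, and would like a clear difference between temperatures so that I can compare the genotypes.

Pick intensity, schedule and day length as a set. In long days or continuous light, seedlings warmed from germination respond strongly at about 10 μmol m⁻² s⁻¹, but barely at an ordinary 100. To use 100, grow everything at 21 °C for four days, then move half to 27 °C for four more. Expect cry1 to show a smaller percent response than Columbia in both strong regimes, but a larger one in the weak regime. Short days can work from germination even at 150. The evidence is narrow, so pilot both genotypes at several intensities.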